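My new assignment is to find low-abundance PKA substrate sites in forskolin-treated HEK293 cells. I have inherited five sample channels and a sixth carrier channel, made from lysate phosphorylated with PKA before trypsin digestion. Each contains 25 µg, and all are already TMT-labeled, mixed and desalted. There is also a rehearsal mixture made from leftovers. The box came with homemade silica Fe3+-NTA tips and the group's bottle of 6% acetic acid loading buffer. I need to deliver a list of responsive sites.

I should load this mixture in 0.5% acetic acid at roughly pH 3, after measuring recovery on the rehearsal tube. The tags are already attached, and phosphopeptides carrying TMT can fail to stick under conditions that suit plain digests. That includes our 6% bottle. Moving to TiO2 would be no escape, as it loses them too.

I will make the buffer from 250 µL of glacial acetic acid, topped up to 50 mL with water alone. I will condition a charged tip with it, take up the peptides in it, and load. Only once they are bound will I apply the harsh wash of 1% trifluoroacetic acid in 80% acetonitrile. A 0.5% acetic acid rinse follows, then elution in 200 mM ammonium dihydrogen phosphate and desalting. I must keep everything that drips through during loading and washing.

How will I know it helped? Sensible ratios will tell me nothing, because a peptide's channels leave together, and a clean eluate says nothing about what is missing. I will run half the rehearsal mixture in each buffer and compare identifications, specificity and shared precursor areas. Then I will dry and desalt the collected liquids and recapture them in the weak acid. With first-pass area E and second-pass area F, my estimate is E/(E+F). I should treat it as a ceiling, since whatever never binds goes uncounted. An absolute figure would take labeled standards spiked before versus after enrichment.

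Less competition from the acid might explain the benefit, but that is unproven, and 0.5% may not be the best possible concentration. My own comparison will show whether it suits these tips.

The carrier was made correctly, as digesting first would have destroyed PKA's basic motifs. For the real run I will quantify by MS3 and discard peptides whose sample reporters sit at noise level or whose carrier-to-sample ratio reaches 100.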